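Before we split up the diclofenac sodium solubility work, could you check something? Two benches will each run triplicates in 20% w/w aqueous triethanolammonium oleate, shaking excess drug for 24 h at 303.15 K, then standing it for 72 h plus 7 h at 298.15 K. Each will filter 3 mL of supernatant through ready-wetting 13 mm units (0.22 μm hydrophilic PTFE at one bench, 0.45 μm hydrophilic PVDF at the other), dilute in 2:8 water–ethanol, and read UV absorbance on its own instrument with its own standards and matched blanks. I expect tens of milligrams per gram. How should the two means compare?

I'd expect them to agree. Both benches are equilibrating the same solid with the same solvent on the same schedule, and the final temperature sets the solubility.

The filters are the difference that might undo that, since PVDF and PTFE needn't adsorb the drug equally. But at tens of milligrams per gram, 3 mL carries something like 100 mg of diclofenac sodium. A 13 mm membrane has about a square centimetre of face area and might bind, roughly, micrograms to tens of micrograms. Even 100 μg would be only about 0.1% of the sample. Adsorption could matter for a trace solution, but this much drug swamps it.

For pore size to matter, a milligram or more of solid would have to be suspended in that aliquot in the narrow size range that passes 0.45 μm but not 0.22 μm. After more than three days of standing, during which crystals settle and the finest tend to dissolve in favour of larger ones, that is unlikely. Drug-carrying micelles are small enough to pass both membranes, and both wet readily. Each bench's own standards account for its instrument's response, while the matched blanks remove the oleate background.

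So the two means should match within ordinary replicate and dilution error, probably a few per cent, with no meaningful offset from the filters. Go ahead and split the work.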